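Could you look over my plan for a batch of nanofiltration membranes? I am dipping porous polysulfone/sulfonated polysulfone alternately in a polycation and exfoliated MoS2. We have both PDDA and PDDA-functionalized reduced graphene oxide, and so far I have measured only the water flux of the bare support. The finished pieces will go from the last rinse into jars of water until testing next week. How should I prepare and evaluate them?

The most important change is to add a brief drying step before the jars. Keeping everything wet seems safe, because drying can restack MoS2 and collapse support pores. However, electrostatic attraction may not hold a fresh coating, and part of it can float off as a thin brown film. Partial drying helps it stay attached, probably by bringing it closer to the support.

1. Choose the functionalized reduced graphene oxide, with sheets similar in size to your MoS2. Free PDDA appears to leave aggregates that restack on drying and loose regions that swell in salt.
2. Alternate polycation and MoS2 baths at 0.5 g/L and pH 7, allowing about 15 minutes per layer and rinsing after each.
3. Stop at about nine bilayers. Delamination begins beyond roughly twelve.
4. After the final rinse, dry at 60 °C for 10 minutes. Do not dry completely, because a dehydrated support loses its permeability.
5. Only then transfer the membranes to storage water.

Expect to lose about a fifth of the permeability with the nanosheet polycation, essentially because of the support, and roughly twice that with free PDDA.

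The adhesion evidence is visual and limited to one support type and one drying condition, so check your batch. Immerse dried and undried coupons and look for floating film or bare patches. Calculate permeability as volume/(area × time × pressure) for coated and bare supports, each with and without drying. A loss beyond that of the bare support suggests restacking. Settle on the mildest drying that stops detachment.

Finally, measure steady-state polyethylene glycol rejection before and after the week in storage, since high flux alone cannot show that the coating is intact. If a membrane fades or leaks, look for detachment before blaming oxidation.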